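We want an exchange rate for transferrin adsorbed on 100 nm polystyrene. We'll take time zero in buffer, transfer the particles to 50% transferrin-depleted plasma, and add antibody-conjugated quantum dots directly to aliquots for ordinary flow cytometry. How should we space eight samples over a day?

Starting your clock also changes what surrounds the target, and covering a site lowers binding just as removing it does. RNA on biofilm fibres, for instance, looks absent until the DNA shielding it is partly digested. Your shield is probably loosely associated plasma protein, and you would fit its arrival as rapid exchange.

Even depleted plasma at 50% leaves only 5–20% of the buffer signal with the epitopes still in place. So schedule a wash for every aliquot, then label in buffer. Sample immediately after mixing, and try 0.5, 1, 2, 4, 8, 12 and 24 hours. Read all at a matched concentration near 10¹²/mL, giving many particles per event. Include prelabelled, washed particles read in plasma to test for optical interference, and check any decline that survives washing on a gel.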